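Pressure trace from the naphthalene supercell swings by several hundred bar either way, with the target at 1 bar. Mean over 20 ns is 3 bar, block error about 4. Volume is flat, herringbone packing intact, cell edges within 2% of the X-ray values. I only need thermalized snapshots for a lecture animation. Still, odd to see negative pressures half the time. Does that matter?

No, it doesn't matter, and your run is fine for the animation. Swings of several hundred bar are normal for a simulated molecular crystal, and a mean of 3 bar with an error of 4 agrees with your 1 bar target. The flat volume, intact herringbone packing and cell edges within 2% are the checks that count.

Instantaneous pressure is calculated from the molecular motion and the forces between atoms, with large attractive and repulsive contributions that nearly cancel. In a small, stiff box, ordinary vibrations upset that balance considerably. With a bulk modulus of several gigapascals, a compression of just 0.1% is already worth tens of bar. The fluctuations shrink only as the square root of system size, so you would need about a hundred times as many molecules to make them ten times smaller.

A negative value simply means that the box is momentarily under tension and would contract a little if it could. Since 1 bar is practically zero on the scale of those swings, you should expect the trace to be negative about half the time.

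Go ahead and take frames from anywhere after the initial settling. For smooth motion, they need to be closely spaced, because the molecules rock with periods of a few tenths of a picosecond to about a picosecond. If you saved only every few picoseconds, continue from the final checkpoint for 20 ps, writing every 20 fs. That gives 1,000 frames, or a little over half a minute at 30 frames per second.

Before rendering, make the molecules whole, remove jumps across the periodic boundaries and take out any overall drift, so that nothing flickers from one side to the other. Hiding the hydrogens removes distracting jitter, and looking roughly along the long molecular axes, with just one layer displayed, will show your audience the herringbone most clearly.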